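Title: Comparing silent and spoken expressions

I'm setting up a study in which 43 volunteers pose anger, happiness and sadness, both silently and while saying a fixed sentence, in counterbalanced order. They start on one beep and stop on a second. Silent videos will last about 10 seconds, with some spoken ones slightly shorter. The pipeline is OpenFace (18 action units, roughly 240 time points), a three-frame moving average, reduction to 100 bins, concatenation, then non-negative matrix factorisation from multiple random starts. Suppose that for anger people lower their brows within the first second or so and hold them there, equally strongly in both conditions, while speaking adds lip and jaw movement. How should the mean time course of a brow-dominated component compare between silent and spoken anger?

Reducing every recording to 100 bins turns clock time into a percentage of the clip, without aligning the movements themselves. Since some spoken clips are shorter, the same brow movement will land in a slightly later bin. That could distort a mean time course if durations differed greatly, or if the movement were a brief event occurring at widely varying times.

Neither applies here. In a 10-second clip, each bin covers 0.1 seconds, so a brow lowering completed at one second reaches its plateau at bin 10. In a 9-second clip, it does so at about bin 11. A shift of a bin or so is no larger than ordinary variation in responding to the beep, which anchors the start in both conditions. Differences between people will round off the average rise a little, but once the brows are held down, small timing shifts make no difference to the value. The three-frame average spans only about an eighth of a second and is likewise negligible.

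**The two mean time courses should therefore look nearly the same: a rise over roughly the first 10 to 15 bins, followed by a sustained plateau of similar height.** They will fall at the end only if the recordings include the relaxation. Factorising the concatenated data from both conditions together gives them the same component definition and scale, so their heights can be compared directly.

The extra movement during speech should appear mainly in components weighted on the mouth, such as lips parting (AU25) and jaw drop (AU26). If the brow component carries small weights on these units, its spoken curve may show a slight ripple or offset, but its shape will still be governed by brow lowering (AU4). Expect largely overlapping brow curves, with the clear difference between silent and spoken anger in the lower face.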